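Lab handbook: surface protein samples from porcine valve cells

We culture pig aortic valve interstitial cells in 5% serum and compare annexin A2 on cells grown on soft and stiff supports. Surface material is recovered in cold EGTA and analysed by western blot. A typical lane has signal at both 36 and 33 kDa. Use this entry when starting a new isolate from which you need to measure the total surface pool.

1. Supplement the medium with 0.66 µM α2-antiplasmin **and** 30 µM chymostatin for the whole incubation, up to 24 hours. In endothelial cultures, chymotrypsin-like activity of probable serum origin can generate most of the 33 kDa material, and plasmin yields a near match. Stopping just one leaves the 36 kDa signal too low.
2. Add chymostatin fresh, because it decays in water.
3. Keep control wells with neither inhibitor and with each alone. Support for the pairing is limited to one endothelial line, so check it for valve cells and each serum lot.
4. Probe EGTA eluates with a C-terminal antibody, which detects N-terminally shortened forms. Separate 30–36 kDa well, with stripped-cell lysate showing where intact protein runs.
5. Accept the condition only when lower bands are barely visible. A sharper or displaced fragment suggests that one protease is still cutting.
6. Spin the medium at 2,000×g for 5 minutes, then its supernatant at 17,000×g for 30 minutes, and blot the pellet. Plasmin inhibition can increase annexin A2 release on membranes.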